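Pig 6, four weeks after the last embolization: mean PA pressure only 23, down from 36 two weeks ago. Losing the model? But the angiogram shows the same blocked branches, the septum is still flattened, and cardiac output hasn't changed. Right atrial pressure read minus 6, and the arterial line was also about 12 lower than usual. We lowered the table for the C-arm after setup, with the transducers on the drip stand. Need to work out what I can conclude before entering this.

I'm probably not losing the model. Lowering the table left the transducers above the heart, making every pressure read low. About 16 cm would explain 12 mmHg, which fits both the arterial drop and the implausible right atrial reading.

That puts mean PA pressure near 35 and right atrial pressure near 6, consistent with the unchanged imaging and output. I'll enter 23 as measured, flag the leveling error, and label 35 as an estimate. If I took a wedge at the same height, calculated resistance still holds because the offset cancels.

I can check by recreating the table drop (0.74 mmHg per cm), and repeat the study if this value decides eligibility. Next time I'll mount the transducers on the table, zeroed at right atrial level.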